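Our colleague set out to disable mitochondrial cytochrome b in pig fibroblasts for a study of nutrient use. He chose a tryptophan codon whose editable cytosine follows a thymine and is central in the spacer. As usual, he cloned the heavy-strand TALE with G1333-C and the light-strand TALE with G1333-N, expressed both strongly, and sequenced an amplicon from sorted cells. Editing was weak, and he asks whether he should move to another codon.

He should keep the codon for now and swap the deaminase halves. Cytochrome b has its coding sequence on the light strand, so a tryptophan stop requires editing a heavy-strand cytosine. His construct places G1333-C on the TALE recognizing that same strand. With this split, a central cytosine is generally edited better when G1333-C is on the opposite-strand TALE, so his weak signal says little about the site.

The rebuilt pair should have G1333-C on the light-strand TALE and G1333-N on the heavy-strand TALE. He should run it beside the original and sequence sorted cells after a week. That check matters because the preference was established in one mouse line and may differ in pig cells.

His amplicon also misses damage elsewhere. He needs whole-mtDNA reads, with mean non-target C-to-T frequency divided by that of untreated fibroblasts. If the ratio is high, a hammerhead ribozyme after the stop codon, T2A-linked monomers or both can lower expression enough to approach background. He should then confirm that the desired stop is still installed efficiently.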